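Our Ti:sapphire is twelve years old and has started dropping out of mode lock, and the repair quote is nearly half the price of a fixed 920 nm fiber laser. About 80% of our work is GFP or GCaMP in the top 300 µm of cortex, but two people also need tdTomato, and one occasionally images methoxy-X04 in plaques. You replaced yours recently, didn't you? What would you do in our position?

I haven't owned one myself, but I'd buy the 920 nm fiber laser. It suits your GFP and GCaMP work and needs little maintenance. Look for 1 to 2 W, dispersion precompensation and built-in power modulation.

Bright tdTomato labeling is usually workable at 920 nm, though dim labeling may need a 1040 to 1064 nm source. Methoxy-X04 is the real loss, since it wants about 750 to 800 nm, so borrow time on another rig. I'd repair instead only if plaque imaging is essential and there's no alternative nearby.

Before ordering, demo the laser on your dimmest tdTomato sample. Also check the old laser's chiller, humidity and pump power, since a coolant or desiccant change might keep it going for the plaques.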